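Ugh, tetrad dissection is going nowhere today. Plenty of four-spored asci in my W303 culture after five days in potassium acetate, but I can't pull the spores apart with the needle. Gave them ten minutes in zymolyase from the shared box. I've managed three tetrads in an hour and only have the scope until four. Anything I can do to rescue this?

They're most likely underdigested, as shared zymolyase often loses activity with repeated thawing. You can fix that in about half an hour.

1. Make fresh enzyme if there's powder, or borrow a trusted aliquot. Use about 0.5 mg/mL of 100T or 2 to 3 mg/mL of 20T in 1 M sorbitol.
2. Pellet 200 µL of culture, wash with water and resuspend in 100 µL of enzyme at 30°C.
3. Remove 20 µL at 10, 20 and 30 minutes, each into 100 µL of cold sorbitol on ice. If you only have the shared stock, try 20, 30 and 45 minutes. Don't vortex, or the tetrads will scatter.
4. Check each on a slide. You want tight bundles relaxing into loose diamonds. Many single spores mean you've gone too far.
5. Run the best sample down a dry YPD plate and let it soak in. Rest the needle on a stubborn tetrad and tap the bench gently.

If the walls are gone but spores just slide around, dry the plate for 15 minutes. If they won't lift, clean the needle and check for chips.

Start the digest now. If four o'clock beats you, the undigested culture will keep in the fridge for at least a week or two.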